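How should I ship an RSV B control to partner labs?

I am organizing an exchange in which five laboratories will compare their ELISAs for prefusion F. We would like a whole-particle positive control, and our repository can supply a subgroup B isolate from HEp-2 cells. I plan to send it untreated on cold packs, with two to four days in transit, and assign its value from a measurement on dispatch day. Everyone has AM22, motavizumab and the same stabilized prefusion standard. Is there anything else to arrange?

**Best answer**

The prefusion signal from unfixed RSV particles can fall with time even in the cold, because F spontaneously and permanently refolds. With Vero-grown A2, expect a steep loss within a day and little left after three. Differences between your laboratories could therefore reflect delivery times. Evidence is narrow, and your isolate may be more stable, so test it before shipping.

Start by confirming that both detectors recognize your isolate and that your capture antibody obstructs neither. Run dilutions of sample and standard in the sandwich ELISA. For each detector, select an absorbance on the linear part of the curve, and multiply the corresponding standard concentration by the sample dilution factor that reaches it. Divide the AM22 value by the motavizumab value. This expresses prefusion F relative to total F.

Ask the repository to choose its harvest time using this ratio, with about 60 hours after infection as a first try. They should scrape and clarify cold, skip sonication and measure straight away. Unfixed material should be used that day, so yours needs fixing before it travels. Fixing on arrival would recover nothing.

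Have them treat fresh portions with graded formaldehyde for 12–24 hours at room temperature, keeping one untreated. The approximate A2 window is 0.016–0.18%. Around 0.01% and below fails to halt decay, while around 0.27% and above nearly abolishes binding by both detectors. Take the midpoint of whatever range gives your isolate a high ratio without sacrificing total F. State explicitly whether the percentage is formaldehyde or formalin.

Dialyze against high salt, for example 550 mM sodium chloride, as low salt may provoke refolding. Store at −80 °C, establish inactivation with a separate test and ship frozen.

Before assigning a value, compare fresh, aged and fixed aliquots over the full transit and storage period. Falling AM22 with steady motavizumab indicates refolding, provided the standard still works. When both drop, investigate overfixation, antigen loss and capture.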